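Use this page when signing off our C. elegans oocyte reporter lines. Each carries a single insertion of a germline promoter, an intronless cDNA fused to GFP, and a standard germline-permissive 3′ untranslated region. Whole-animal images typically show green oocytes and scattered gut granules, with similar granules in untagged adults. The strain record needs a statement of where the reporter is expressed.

Blaming this gut glow on intronic enhancers would prompt a needless rebuild. That concern arises when constructs retain native introns, which may bind intestinal GATA factors. These lines have none, so proceed normally.

1. Predict germline expression from the promoter and untranslated region, since there are no introns to consider.
2. Compare with age-matched untagged adults at identical settings, because gut granules autofluoresce and any construct can be misexpressed for other reasons.
3. If gut intensity falls within the control range, record oocyte expression and attribute the granules to autofluorescence.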